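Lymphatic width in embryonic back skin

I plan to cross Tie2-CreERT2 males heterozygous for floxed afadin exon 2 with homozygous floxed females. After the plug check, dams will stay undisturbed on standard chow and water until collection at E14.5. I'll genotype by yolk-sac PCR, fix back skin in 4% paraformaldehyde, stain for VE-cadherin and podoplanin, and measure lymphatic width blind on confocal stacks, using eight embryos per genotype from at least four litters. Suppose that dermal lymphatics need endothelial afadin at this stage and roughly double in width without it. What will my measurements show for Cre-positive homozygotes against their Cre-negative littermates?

Your width measurement can only respond to afadin loss if exon 2 has been excised and the existing protein has decayed, so start with what triggers excision. CreERT2 is held largely outside the nucleus until it binds a tamoxifen metabolite, and it is engineered to respond very poorly to natural oestrogens, including those of pregnancy. Your dams stay undisturbed on standard chow and water, so nothing induces it. Yolk-sac PCR for Cre and the floxed allele will still identify the intended embryos, but it won't show that their afadin is gone.

Could leaky recombination be enough? Some CreERT2 lines do recombine without ligand, but doubling mean vessel width would require loss of both alleles in a substantial share of lymphatic endothelial cells within a few days. Background activity usually affects scattered cells, so it is very unlikely to achieve that. Deletion outside the endothelium, such as in blood lineages, could complicate a Tie2-driven phenotype, but it is equally negligible without induction.

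Expect essentially the same lymphatic width in Cre-positive homozygotes and their Cre-negative littermates, a ratio near one, even though afadin is required. That is exactly what you would see if afadin did nothing, so the experiment as written cannot distinguish the two. Give the dams tamoxifen, for example daily from E10.5 to E12.5 as a starting point, piloting the dose for pregnancy tolerance and adding progesterone if needed. Use the equally exposed Cre-negative homozygous littermates as controls, and include Cre-positive heterozygotes to check for Cre toxicity. Confirm afadin loss by staining in podoplanin-positive vessels, since this driver's efficiency in lymphatics shouldn't be assumed. With efficient, early enough deletion, you should then see widening approaching twofold.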